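When two groups come out alike, which one has surprised you? Take mice with a mildly overactive immune sensor that activates the signal IL-18. Their intestines can contain no more of it than normal, probably because gut microbes induce it in everyone. Raise them germ-free, and the normal background falls away, so the difference can appear.

Or take E. coli built to make acetoin from acetate. Support their growth with yeast extract, and acetate seems to add almost nothing, since the extract is itself converted to product. You see acetate's contribution properly in a defined medium.

In each case, the comparison group was getting the input from somewhere else.

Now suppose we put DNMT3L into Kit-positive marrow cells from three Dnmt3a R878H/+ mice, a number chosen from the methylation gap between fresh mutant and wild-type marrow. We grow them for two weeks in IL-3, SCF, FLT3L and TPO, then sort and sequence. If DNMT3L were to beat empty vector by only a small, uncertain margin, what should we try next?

Before reaching for a stronger promoter, ask what the control can do unaided. It still has some functional DNMT3A, our counterpart of the microbes and the extract. A rising control squeezes the margin, and we could abandon a treatment that has restored methylation completely.

And these controls do rise. They recover part of the deficit, probably because cytokine culture holds DNMT3A expression up. Dnmt3a-null controls barely move, so you may be tempted to switch to those, as our version of germ-free mice. But DNMT3L needs DNMT3A, and you would lose the rescue too.

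Instead, plot both arms beside the fresh samples, at the same regions. If the control has climbed, repeat with enough mice for the gap that remains. Half the gap means about four times the animals, so twelve in place of three. Include wild-type DNMT3A to show the ceiling, and express rescue as a fraction of the distance from cultured control to wild type.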